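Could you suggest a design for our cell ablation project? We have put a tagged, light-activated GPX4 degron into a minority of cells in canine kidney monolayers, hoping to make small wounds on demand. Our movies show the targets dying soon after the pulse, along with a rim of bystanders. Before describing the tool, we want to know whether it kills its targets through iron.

A quick deferoxamine experiment could wrongly tell you that your targets die without iron. That chelator enters cells slowly, by endocytosis, and after sudden GPX4 loss it may save only the rim. Preincubating for hours is no dependable remedy. Measuring wound area would add to the confusion, since blocked spread would resemble partial rescue.

Base your answer on membrane-permeable 2,2′-bipyridyl. Dilute a 100 mM DMSO stock 1:1000, apply it about 45 minutes before the pulse as a first guess, and maintain it during filming. Photograph the targets while they still have their tag. Then draw separate death curves for targets and bystanders, comparing their areas with those in 0.1% DMSO. Surviving targets argue for an iron requirement.

Verify that bipyridyl is tolerated in darkness and leaves GPX4 degradation intact. Illuminate a degron-free construct to measure light damage, and pretreat other monolayers with 3–5 µM ferrostatin-1, since bipyridyl is not specific to iron.

Evidence for this chelator difference is narrow and mixed, so run 100 µM deferoxamine alongside to see whether it holds in canine cells.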